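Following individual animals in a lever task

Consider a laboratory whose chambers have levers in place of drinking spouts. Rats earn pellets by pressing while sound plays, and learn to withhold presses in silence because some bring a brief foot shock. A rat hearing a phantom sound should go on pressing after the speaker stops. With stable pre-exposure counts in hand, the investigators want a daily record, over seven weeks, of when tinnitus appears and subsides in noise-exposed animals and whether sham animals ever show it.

A baseline remains a valid reference only while the consequences that produced it remain in force. Withdrawing shock seems prudent, since it avoids punishing responses to tinnitus. However, it also lets suppression extinguish, so healthy animals come to look affected. The remedy is to continue one mild, intermittent, capped schedule from final training to the last test, in shams as well.

The licking version of the task supplies starting values. Find the lowest one-second current that interrupts responding. Leave the opening two seconds of silence unpunished, shock no more than half of silent responses, and permit at most two shocks per preceding frequency band and ten per session. Never reward silence.

For each band, divide silent responses by silent trials, omitting inactive stretches that begin during sound. The upper limit of four stable baselines is the cutoff, and consistent excess in weeks five through seven indicates lasting tinnitus-like behavior.

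Such behavior can survive limited punishment in licking rats, although some relearning remains possible. Transfer to levers is an inference, so first confirm that a sham pilot stays within its own cutoffs.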